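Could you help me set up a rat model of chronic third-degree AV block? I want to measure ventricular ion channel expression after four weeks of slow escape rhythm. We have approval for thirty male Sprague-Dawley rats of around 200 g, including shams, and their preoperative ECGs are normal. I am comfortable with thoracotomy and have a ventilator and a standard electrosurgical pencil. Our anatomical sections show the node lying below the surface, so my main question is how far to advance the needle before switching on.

Do not advance anything into the heart. A lesion made from outside can block the node durably, whereas a live needle tends to bond to the muscle and rip it on the way out. Fatal bleeding in roughly half the animals is a realistic risk. Width matters just as much: a 2 mm blunt electrode generally hits the aorta, with lethal results.

1. Make your electrode from straight wire 0.8 mm in diameter and roughly 3 cm in length. Polish the working end until it is round and free of burrs, then attach it to the pencil with insulating tape.
2. Using your approved anesthesia and pain relief, perform a right thoracotomy between the third and fourth ribs.
3. Move the right auricle away with a pointed cotton swab. Grasping or suturing it risks slippage and bleeding.
4. Identify the fat lying between the auricle and aortic root. Your target is the myocardium between this fat and the aorta. Touch it gently, leaving the surface unbroken and the aorta untouched.
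5. Coagulate for 5 seconds at 20 W. An alternative is 3 seconds at 25 W.
6. Look for AV dissociation with a slow, regular escape rhythm. If conduction persists a minute later, repeat just once.
7. Stay with each rat for the first two hours, the main period for deaths and loss of block.

Take five-minute ECGs after one, two and four weeks, remembering that they can miss occasional conduction. Ejection fraction should decline. At harvest, compare trichrome-stained nodes with those of shams that had the tip placed without current.

Results differ among laboratories, and needles have worked in older females, so test this in your first few rats. Score four-week block against everyone you attempted to ablate, including deaths. If any bleed, check diameter, smoothness and distance from the aorta before anything else. Other body sizes or longer follow-up would need their own validation.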